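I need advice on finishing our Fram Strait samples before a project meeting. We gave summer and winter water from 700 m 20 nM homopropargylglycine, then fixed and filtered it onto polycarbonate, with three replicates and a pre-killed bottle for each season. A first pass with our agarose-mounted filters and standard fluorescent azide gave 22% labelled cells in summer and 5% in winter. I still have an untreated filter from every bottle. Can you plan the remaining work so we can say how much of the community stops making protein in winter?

A quick report would confuse cells that have slowed down with cells that have stopped. Both percentages are probably too low, and winter may suffer more if its cells are dimmer. Standard azide tends to find only half the active cells in such water, embedding first roughly doubles background, and viewing on polycarbonate gives about triple the background of glass.

Process both seasons together from your untreated filters.

1. Take wedges from every bottle, including the pre-killed ones. Apply no agarose, and skip enzymatic digestion, which fixed cells do not seem to need for clicking.
2. Switch to the more efficient, copper-chelating Alexa Fluor 488 picolyl azide. Use it at 5–10 µM in 300 µl of newly prepared copper click mixture per wedge, for 30 minutes in the dark at room temperature. Extra standard azide is no substitute.
3. Pass the wedges through three ultrapure water baths of about 20 ml, and give them 10 minutes at 37 °C to dry.
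4. If you also want CARD-FISH identities, add 0.1% low-melting agarose now, then permeabilise and hybridise. That full workflow needs its own pilot for cell and signal retention.
5. Set the cell-bearing face against a slide thinly spread with 3% gelatine, and pull the membrane away once dry. Expect to recover around nine cells in ten. Confirm this from the original counts and the stripped membrane, allowing for fragments inflating totals by 10–20%.
6. Choose one long exposure for both seasons, starting around two seconds and avoiding saturation. Capture at least 800 DAPI-stained cells per replicate.
7. Accept only HPG signals overlapping DAPI, at a threshold that keeps killed-cell positives below 2%.
8. Report the positive fraction alongside cellular activity, calculated as mean grey value × signal area / incubation hours.

Having both measures helps distinguish fewer active cells from slower ones. The sizes of these effects are only thinly documented, so use your first pass as a check on how much the preparation matters in your water.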